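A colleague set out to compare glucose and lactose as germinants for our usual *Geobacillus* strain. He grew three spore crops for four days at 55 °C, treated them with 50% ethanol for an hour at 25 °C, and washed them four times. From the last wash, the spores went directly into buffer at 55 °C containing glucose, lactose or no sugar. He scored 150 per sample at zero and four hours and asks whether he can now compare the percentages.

Counts like these arise when activated spores respond to a nutrient, take up water, and lose their brightness under phase contrast. They reflect the sugar fairly as long as preparation has left the spores responsive. In *Geobacillus*, that can fail when ethanol cleaning is followed by heat activation at 100 °C for 30 minutes, a sequence that suppresses nearly all germination in either sugar.

His spores went straight from the washes into the assay. Ethanol was their only activation, and 55 °C is simply the normal incubation temperature. The concern therefore does not apply, and he can analyse the counts as planned.

For each sample, he should divide the number of dark and grey spores by 150 to obtain p, with standard error √[p(1−p)/150]. Values under about 5% should be reported as below quantification. He can then check each result against its starting count and sugar-free control, and compare glucose with lactose within each crop. A consistent difference can be read as a difference between the sugars under these conditions.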